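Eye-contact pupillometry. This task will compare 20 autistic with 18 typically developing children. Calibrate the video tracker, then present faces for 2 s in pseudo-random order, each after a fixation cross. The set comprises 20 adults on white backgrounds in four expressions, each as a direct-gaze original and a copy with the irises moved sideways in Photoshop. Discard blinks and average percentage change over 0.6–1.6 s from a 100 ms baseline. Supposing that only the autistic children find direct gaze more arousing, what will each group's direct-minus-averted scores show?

Let's draw the pupil trace first. A face on a white background may trigger a constriction, depending on the preceding screen, and our 0.6–1.6 s window would include much of it. Arousal adds a small dilation on top, so a more arousing face could appear as less constriction. Either way, it pushes direct minus averted upward.

Could brightness produce that difference by itself? We would need the direct and averted images to deliver systematically different amounts of light. Here each pair shares the same person, expression and background, and moving the irises mostly rearranges dark and light pixels within a tiny area. Any change in overall luminance is probably a small fraction of a percent, far too little to rival an arousal effect of roughly one to a few percent in pupil diameter. Brightness differences between expressions or people appear on both sides of our subtraction and cancel.

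Next, averted eyes may draw the children's gaze sideways, and a video tracker sees a rotated pupil as smaller. With a centred camera, though, a horizontal shift of three degrees changes apparent width by only about 0.1 to 0.2 percent, and gaze will mostly stay on the face. We can check that in the recorded positions, but it is unlikely to dominate.

Finally, only the averted faces are edited. If they looked bizarre, surprise could enlarge the pupil and pull both groups' scores down. That would take conspicuous artefacts, which a competent iris shift should not leave.

So, under our supposition, we expect positive direct-minus-averted scores on average in the autistic children and scores near zero in the typically developing children. The difference will be small, with overlapping individual scores, and it can appear even if both gaze conditions show net constriction from baseline.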